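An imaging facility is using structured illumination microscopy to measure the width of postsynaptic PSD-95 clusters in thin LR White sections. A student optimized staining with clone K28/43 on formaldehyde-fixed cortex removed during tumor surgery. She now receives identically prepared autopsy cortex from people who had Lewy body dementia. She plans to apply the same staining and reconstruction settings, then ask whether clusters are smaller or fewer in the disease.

Question 1. Why does her successful optimization not validate the new samples?

Answer. It covered only surgical tissue. In resin sections of autopsy cortex, this particular clone can lose virtually all genuine labeling although the target remains. She would be measuring scattered background spots, however good the microscope's resolution.

Question 2. What should she do before collecting data?

Answer. She should test sister clones directly on several of the autopsy cases, beginning with K28/77 and adding K28/74 and K28/37. Each needs titrating on serial 70 nm sections with synapsin and an independent PSD-95 antibody. Ignoring lipofuscin, she should favor the clone that detects many reference synapses with little off-target signal, then use it for both tissue sources.

Question 3. The replacement still shows fewer clusters in dementia. What can she conclude?

Answer. She must first reproduce the difference with another working clone. Even agreement leaves postmortem effects possible, since the sparse evidence available does not establish that these clones restore surgical densities. Staining autopsy controls without dementia would help her check.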